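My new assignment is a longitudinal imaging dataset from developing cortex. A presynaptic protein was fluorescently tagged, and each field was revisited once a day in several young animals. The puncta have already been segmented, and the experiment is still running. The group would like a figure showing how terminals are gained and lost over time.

What would tell me that a spot today is the one I saw yesterday? I have only its position, and at this stage puncta move, split and merge over minutes. A survivor that shifted would enter my table twice, once as eliminated and once as formed. A size cutoff leaves mobile large puncta behind, and a generous search radius picks up neighbors. The overcount is probably worst early on, although I have no measured correction for it.

The total is safer, because rearrangement inside a volume does not alter it. I will confirm that segmentation settings were constant, discard sessions with bone regrowth or brightness shifts, and divide each count by its volume. My figure will show 100 × (D₂ − D₁)/D₁ for those densities, field by field, with animals identified. I will label it net change, since equal gains and losses cancel.

For individual histories, I need to request movies at each age, with stacks 30 seconds apart. Those can supply a second panel showing the fraction moving and the rates of splitting and merging.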